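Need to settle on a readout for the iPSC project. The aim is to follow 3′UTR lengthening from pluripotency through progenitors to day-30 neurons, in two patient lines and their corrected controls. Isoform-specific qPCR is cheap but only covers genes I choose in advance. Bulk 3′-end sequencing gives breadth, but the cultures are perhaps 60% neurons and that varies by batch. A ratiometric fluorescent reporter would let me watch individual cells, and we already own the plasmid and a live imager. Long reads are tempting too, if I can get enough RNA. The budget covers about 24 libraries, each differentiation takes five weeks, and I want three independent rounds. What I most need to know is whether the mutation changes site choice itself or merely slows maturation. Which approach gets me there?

I'd use bulk 3′-end sequencing on sorted, stage-matched cells, with qPCR to fill in the time course. The essential comparison is mutant against corrected at equal maturity, because in unsorted cultures a lower neuron fraction will look like UTR shortening.

Spend the 24 libraries on four lines, two stages and three rounds, using progenitors and day-30 neurons. Differentiate each patient line beside its control, and stagger the rounds by a week or two from separate thaws. Enrich both stages, for example by sorting on CD184, CD271, CD44 and CD24, and pilot this first because neurons dissociate poorly. Aim for at least 100 ng of RNA and about 20 million reads per library, using a method that reads the poly(A) junction. Prepare the libraries together and filter out internal priming.

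Bank RNA from iPSCs and every five days or so, and keep sister wells to day 40 or 45. Those later samples are cheap now and would cost another differentiation to recover. Once sequencing identifies candidates, measure long-to-total ratios for 10 to 20 genes across the series, alongside maturation markers.

Then plot distal site usage against a maturity score built from independent genes, since even sorted neurons differ in age. With a simple delay, mutant and corrected samples fall on the same curve and the mutant tends to catch up. With altered site choice, particular genes stay off that curve in both patient pairs. Confirm the best hits in briefly 4-thiouridine-labelled RNA, as differential stability can also shift isoform ratios.

If sorting proves impractical, 3′ single-cell sequencing of multiplexed samples is the best alternative, letting you match cells by maturity, at higher cost and with sparser site counts. Long reads are better if you suspect changes in terminal exon splicing, but give less counting depth for the money. Save the reporter for following up a validated site, since it tests one UTR out of context and may silence during differentiation. If you do use it, integrate it, for example with piggyBac, and check it against the endogenous ratio, because transient transfection can mask differences in site choice between lines.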